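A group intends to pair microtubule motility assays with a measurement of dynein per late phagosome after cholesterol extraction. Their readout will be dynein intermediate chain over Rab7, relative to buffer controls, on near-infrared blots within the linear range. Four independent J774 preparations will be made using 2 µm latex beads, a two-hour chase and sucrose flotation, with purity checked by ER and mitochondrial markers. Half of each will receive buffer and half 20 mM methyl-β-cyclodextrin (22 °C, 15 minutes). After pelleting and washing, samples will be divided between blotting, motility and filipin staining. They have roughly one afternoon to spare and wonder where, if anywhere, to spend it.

A 2 µm phagosome has about 13 square micrometres of membrane, holding perhaps ten million cholesterol molecules. Even at a hundred million phagosomes per millilitre, that is only a few micromolar cholesterol, against 20 mM cyclodextrin. The reagent is in excess by thousands of times, so weak extraction is unlikely, and filipin will show it anyway. What matters more is what all that spare cyclodextrin can bind.

Rab7 is held on the membrane by two geranylgeranyl chains, which can fit the same hydrophobic cavity. It is also far scarcer than cholesterol, and there is no cytosol to replenish anything removed. Whether through direct binding or through disturbance of the membrane, some Rab7 could leave during those fifteen minutes and be discarded with the wash. I can't say how much, but the readout assumes that none does. Since Rab7 helps recruit dynein through RILP, the two could well leave together. If half of each were lost, the ratio would be unchanged although dynein per phagosome had halved. If only Rab7 were lost, dynein would appear to rise.

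The other concerns are better covered. Splitting each preparation gives both arms the same maturation state and starting contamination, and the purity markers address the latter. Linear detection takes care of saturation, and four paired preparations are reasonable for a substantial effect. None of these would expose a shifting denominator, however, because it would shift reproducibly every time. Total protein would be a poor substitute, as extraction could change that too.

The beads themselves offer a reference that cyclodextrin cannot extract, with essentially one per phagosome. Counting them after the final wash also corrects for unequal recovery from the pellets, and eight samples in a haemocytometer fit comfortably into the time available.

They should spend the afternoon counting beads in the washed samples, then load equal numbers and express both dynein and Rab7 per bead. If Rab7 per bead holds steady, their original ratio stands. If it changes, they should report dynein per bead and treat the Rab7 change as a separate result.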